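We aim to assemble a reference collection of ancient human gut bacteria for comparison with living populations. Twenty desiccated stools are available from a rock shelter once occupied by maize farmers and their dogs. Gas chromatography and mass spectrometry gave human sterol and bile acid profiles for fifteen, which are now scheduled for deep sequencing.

Screen all fifteen for host DNA before admitting any to the collection, whatever their appearance. Stools with human lipids may still be canine, at an unknown rate, and would put dog gut bacteria into our human reference.

From 2–4 million shotgun reads each, compare deduplicated dog and human counts against blanks, sediment and securely attributed stools. Check for short fragments and terminal C-to-T damage, and consider eaten dog meat or contamination. Admit specimens whose lipids and DNA agree, exclude dog-dominated ones as possibly canine, and leave those without usable DNA unconfirmed.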